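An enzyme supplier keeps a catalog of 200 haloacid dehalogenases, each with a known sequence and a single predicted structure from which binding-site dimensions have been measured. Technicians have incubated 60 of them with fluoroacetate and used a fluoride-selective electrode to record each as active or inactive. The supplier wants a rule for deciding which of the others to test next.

Start with what generates an electrode reading. Fluoride release depends on the active site, A, and on the remaining residues, R, notably the C-terminal tail. The probability of activity is therefore p = f(A, R).

Matching active sites assumes that R can be ignored. Measuring pocket width compresses the protein further, into one distance. That distance fails to separate the classes when averaged over a simulation, and there is no reason to trust a static model more. Clade membership cannot substitute, because active and inactive enzymes share branches.

It follows that the input should retain both A and R. Align all 200 sequences end to end with structural guidance. At every variable column j, set x(j, a) = 1 if residue a is present, and 0 otherwise. Because f is unknown, learn it from the 60 labels with a random forest of 1,000 trees. Rank the untested enzymes by

estimated p = (trees voting active) / 1,000.

Close relatives share most of x, so judge accuracy by withholding whole clusters. The approach has little prospective validation, so put a few low scorers under the electrode alongside diverse leaders. Since the labels describe fluoroacetate, other substrates need their own assays.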